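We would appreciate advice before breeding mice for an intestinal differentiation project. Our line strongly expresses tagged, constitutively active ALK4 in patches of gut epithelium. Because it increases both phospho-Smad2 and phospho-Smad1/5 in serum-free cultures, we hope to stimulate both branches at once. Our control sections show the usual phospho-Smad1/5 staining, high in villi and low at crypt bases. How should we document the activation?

Plan for the possibility that your villus patches will be paler than their neighbors. Abundant ALK4 could deprive BMP receptors of the type II subunits they share, and your serum-free cultures had too little BMP activity to expose that cost.

First, forecast what ALK4 makes and what it displaces as separate quantities. Plentiful Smad2/3, its favored substrates, should limit new phospho-Smad1/5. Scarce type II receptors would favor loss of existing signal. If both conditions hold, expect a decline.

Next, outline patches using the tag. Assess villi for reduction and crypt bases for elevation, without pooling them. Adjacent untagged villus cells verify the stain, while Bmpr1a-depleted tissue shows real loss.

Most importantly, arrange to express extra ACVR2A with ALK4 and on its own. If pale patches brighten, perhaps beyond normal, while ACVR2A alone has little effect, competition is a reasonable explanation. Enhanced ALK4 activity remains another.

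This mechanism is inferred from limited evidence in flies, and gut cells may have partner to spare. Check sections from your existing line before committing to the crosses.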